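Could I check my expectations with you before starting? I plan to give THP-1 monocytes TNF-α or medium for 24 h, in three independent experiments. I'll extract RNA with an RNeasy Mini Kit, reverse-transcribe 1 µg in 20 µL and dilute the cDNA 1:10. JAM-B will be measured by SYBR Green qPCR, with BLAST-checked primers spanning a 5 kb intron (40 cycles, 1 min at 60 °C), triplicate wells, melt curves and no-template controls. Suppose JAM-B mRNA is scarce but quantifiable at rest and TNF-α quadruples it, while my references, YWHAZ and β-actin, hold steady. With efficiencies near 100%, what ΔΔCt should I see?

Let's start with what could add signal to a scarce transcript. RNeasy preparations can retain genomic DNA, and no-template controls won't reveal it. If it amplified, it would add a similar background to both conditions and compress the fold change. For example, a background equal to the resting signal would turn fourfold into 2.5-fold.

But our primers span a 5 kb intron, so the genomic product would be over 5 kb long. With one minute at 60 °C, that will amplify very poorly against a short cDNA product. We would need an intronless copy of the target, which a genomic BLAST search should expose. Genomic carryover is therefore unlikely to move our answer, and a no-RT well would confirm that cheaply.

We might also worry about primer dimers, since SYBR Green reports any double-stranded DNA. They would have to supply a sizeable share of the resting signal, and our melt curves and no-template controls should show that. Each microlitre of diluted cDNA represents 5 ng of RNA, which is a reasonable input for a transcript we are taking to be quantifiable.

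Now we can do the arithmetic. Four times the template crosses threshold two doubling cycles earlier, while YWHAZ and β-actin stay put. Taking treated minus control, we should see a ΔΔCt of about −2, giving 2^(−ΔΔCt) = 4. A resting JAM-B Ct of 31, for instance, would become about 29, with a few tenths of a cycle of scatter.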